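**Preparing *Streptococcus agalactiae* for growth assays in defined medium**

Overnight cultures in chemically defined medium (CDM) can change the genotype of the *S. agalactiae* you meant only to adapt. In wild-type NEM316, grown at 37°C in a glucose and pyruvate CDM with 0.5 mM potassium, mutations in *fabT* are selected at high frequency within three cultures and can leave a mixed population. This gene encodes the repressor of fatty acid synthesis. Do not assume that a single overnight is safe.

The medium drives this enrichment, which is not seen over equivalent passages in Todd Hewitt broth (TH). Nutrient supply is a possible explanation, but the responsible component is unknown, so supplements such as lipids might not help.

Whether other strains, recipes or sugars give the same selection is not established. Strains carrying these mutations can appear to grow normally on CDM, and any effect on growth rate or lag is unknown.

Check your system first. Sanger-sequence *fabT* from your stock and from triplicate CDM and TH cultures after one and three passages. If mutants appear only in CDM, try the procedure below. If they appear in the stock or TH, restart from a verified colony. If all traces are clean, CDM preculture of that length is reasonable.

Sequence whole populations, because one colony can miss a mixture. Look for double peaks, or overlapping traces after a frameshift. Estimate the mutant fraction as mutant peak height divided by the sum of mutant and wild-type heights. A clean trace does not exclude variants below roughly 15–20% or changes in other genes.

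Minimizing generations in CDM is the first thing to try, though its benefit as an assay preparation is not established. The densities below are conventional starting points.

1. Grow three colonies separately overnight in TH.
2. Dilute into fresh TH and grow to an OD600 of about 0.4. Save a pellet as the genetic reference.
3. Wash twice in CDM, omitting sugar if you are comparing sugars, and inoculate at an OD600 of about 0.05.
4. Let cells adjust during the assay. Fit the region where log OD is linear, and report lag separately.
5. Count generations as log2(final OD/starting OD), summed over all CDM steps. Growth from 0.05 to 0.8 takes four.
6. Compare endpoint *fabT* traces with the reference.

Prolonged CDM culture may be unavoidable, as with Δ*dacA* mutants that cannot grow on TH. In that case, passage wild-type controls alongside and sequence the genomes of both, so that mutations selected by the medium are not attributed to your deletion or treatment. If you cannot sequence and your strain grows in TH, preculture there and move to CDM as late as possible.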